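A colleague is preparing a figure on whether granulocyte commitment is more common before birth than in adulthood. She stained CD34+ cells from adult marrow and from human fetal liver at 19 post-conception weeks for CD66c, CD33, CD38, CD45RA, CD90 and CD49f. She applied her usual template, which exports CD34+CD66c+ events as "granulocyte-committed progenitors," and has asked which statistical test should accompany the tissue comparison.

These percentages arise when antibody binding lifts a cell above a threshold, and the template then supplies a name borrowed from marrow. In second-trimester liver, CD66c, like CD33, extends across much of the CD34+ population. Counting every positive cell as committed could therefore create a large apparent developmental difference, whichever test she uses.

She should first reset the thresholds with Fc-blocked fetal fluorescence-minus-one controls, allowing that the dominant peak may be positive. Next, for each donor, she should gate CD34+CD38−CD45RA− cells and plot CD66c and CD33 against CD90 and CD49f. Dividing the CD66c-positive phenotypic stem cells by all phenotypic stem cells shows how much of that compartment her template calls committed.

The figure can then compare "CD66c expression," giving percentage and intensity with donors as replicates. A claim about commitment requires sorting positive and negative cells and testing their output. The fetal pattern rests on limited evidence, with no reference percentages, so a second clone is a useful check on surprising staining.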